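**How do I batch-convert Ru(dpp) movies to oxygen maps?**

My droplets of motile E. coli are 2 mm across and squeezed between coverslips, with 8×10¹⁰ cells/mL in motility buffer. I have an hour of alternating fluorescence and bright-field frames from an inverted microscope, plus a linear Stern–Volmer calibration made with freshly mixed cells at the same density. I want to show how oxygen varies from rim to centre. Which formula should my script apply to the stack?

Use c/c_sat = (F₀/F − 1)/(F₀ − 1), but only where the bacteria are still swimming. Here F is background-subtracted intensity divided by the air-saturated value, and F₀ is that ratio without oxygen.

At your density, oxygen reaches about 300 µm inward, well short of the centre. Cells beyond its reach stall and carpet the lower coverslip, scattering light. Since oxygen also darkens Ru(dpp), your script would draw an oxygenated centre where there is none. Your freshly mixed standards lack this carpet.

So have the script segment the dense core from bright-field first, and check at high magnification that those cells have stopped. Redo the outline for every frame, because a core can appear in minutes and later erode. Display it in a flat colour marked "anoxic, inferred". Frames with no core can be converted whole.

Average the remaining ring by distance from the rim, then apply the formula. Flag the crowded band at the air interface, and don't pin the rim to saturation. The curve should reach about zero where your mask begins.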